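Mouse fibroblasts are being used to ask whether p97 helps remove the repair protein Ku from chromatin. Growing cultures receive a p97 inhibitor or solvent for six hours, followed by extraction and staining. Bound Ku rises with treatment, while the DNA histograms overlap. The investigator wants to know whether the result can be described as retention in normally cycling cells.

A phase's share of cells depends on its duration divided by total cycle time. Multiply every duration by ten, and the factor cancels. Overlapping histograms therefore cannot establish normal cycling. Inhibiting p97 appears to stall all phases in human lines, although mouse cells need their own test.

Speed requires following a marked group. Pulse with EdU before treatment, wash, and sample at zero, three and six hours. For undivided labelled cells, (mean DNA − G1 peak)/(G2 peak − G1 peak) begins near 0.5, because they span S phase. Replication drives it towards 1. A smaller rise than in solvent exposes the slowdown.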